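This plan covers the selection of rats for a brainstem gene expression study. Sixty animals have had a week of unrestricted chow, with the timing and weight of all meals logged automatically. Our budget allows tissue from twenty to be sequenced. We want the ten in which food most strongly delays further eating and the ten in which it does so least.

We will rank rats by the slope of intermeal interval on gut fullness at meal end. Interval per gram eaten would tend to select nibblers, since it ignores leftovers and includes baseline waiting. From zero after a long pause, each meal updates fullness to max(0, √previous_fullness − k × gap/2)² + grams, where gap is the preceding pause. One shared emptying constant k will be chosen to predict held-out intervals. We will fit `interval ~ fullness + (fullness | rat)` to light-phase data. Individual slopes are noisy, so selection requires rankings that hold across days and at 0.5k and 1.5k.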